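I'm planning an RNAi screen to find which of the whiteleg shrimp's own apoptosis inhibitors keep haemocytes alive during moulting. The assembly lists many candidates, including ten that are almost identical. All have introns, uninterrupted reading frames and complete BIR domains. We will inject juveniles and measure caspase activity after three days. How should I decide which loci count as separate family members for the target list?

Best answer: People will warn you about pseudogenes, but complete frames and domains give no reason to discard these as broken. I'd ask instead why ten are so alike. Sequences can become abundant just by sitting in something else that is being copied, and then their number reflects that carrier's history.

Your species can harbour many copies of an integrated nimavirus, which has its own intron-containing apoptosis inhibitor genes. If those are your ten, you would be designing a knockdown of a supposed shrimp subfamily that is really viral, and whose function is unestablished.

A convincing gene model doesn't make a host paralog, so identify the repeat before ordering templates. Compare the loci and their flanks with the endogenous virus sequence, then map the whole element to your assembly. Above 95% nucleotide identity suits recent insertions, but inspect your own distribution. Divide the nonoverlapping matched length by the element's length, about 280 kb. A result near ten is a clue, which you should confirm locus by locus. Put the virus-borne genes on a separate list, check the remainder for alleles, and choose your host targets from those.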